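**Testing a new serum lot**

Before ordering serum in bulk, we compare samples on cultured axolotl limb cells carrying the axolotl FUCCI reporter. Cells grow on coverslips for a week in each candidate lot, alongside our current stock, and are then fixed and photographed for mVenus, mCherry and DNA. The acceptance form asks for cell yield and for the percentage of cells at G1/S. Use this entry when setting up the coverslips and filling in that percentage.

1. Film a full cycle first, because labs disagree about the color order. Expect both colors at G1/S and again at G2/M, which makes color alone insufficient.
2. Keep EdU present until fixation for longer than G2 plus M, because short pulses miss both groups. Fix before labeled daughters reach G1/S, or they will be misread.
3. Score labeled double-positive cells as G2/M, since they have replicated.
4. Enter only unlabeled double-positive cells as G1/S, as a percentage of all cells, since these have yet to replicate.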